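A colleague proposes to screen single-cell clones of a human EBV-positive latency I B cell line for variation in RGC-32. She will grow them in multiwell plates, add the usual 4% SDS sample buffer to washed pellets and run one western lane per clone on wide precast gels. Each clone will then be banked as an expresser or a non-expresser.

The buffer needs one change before this screen begins. Latency I cells can look negative for RGC-32 in ordinary SDS sample buffer yet show a faint band when it contains 300 mM NaCl. As written, the plan could bank weak expressers as having no protein. She should make one batch of buffer with 60 µL of 5 M NaCl per final millilitre, leaving the other concentrations unchanged. She should then use it for every clone and for a latency III control on each gel, loading equal cell equivalents throughout.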